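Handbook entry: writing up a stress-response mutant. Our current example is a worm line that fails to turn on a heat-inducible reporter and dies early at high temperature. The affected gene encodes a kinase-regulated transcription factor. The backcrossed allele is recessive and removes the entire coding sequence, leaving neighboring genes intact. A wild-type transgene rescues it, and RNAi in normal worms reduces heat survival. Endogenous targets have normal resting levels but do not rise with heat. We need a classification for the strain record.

1. Check what the allele can make. Recessiveness, rescue and similar survival after RNAi can mislead when an altered protein remains, because a factor locked in its repressing state can give all three. This line has no coding sequence, so it makes no such protein.

2. Record the allele as a null, with complete loss of function. The deletion establishes the class, while rescue and RNAi tie the phenotype to this gene. There is no reason to knock the gene down in the mutant, since there is no product to remove.

3. State that the factor is required for heat induction of the measured targets and for normal heat survival. This ordinary reading is sound because expression was measured in a null, both at rest and after heating.

4. Keep the wording to that positive role. Normal resting expression leaves open whether the factor represses when its kinase is absent, but the strain record does not depend on that question.

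5. File the deletion endpoints and rescue data so that others can verify the assignment, and proceed with the write-up.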